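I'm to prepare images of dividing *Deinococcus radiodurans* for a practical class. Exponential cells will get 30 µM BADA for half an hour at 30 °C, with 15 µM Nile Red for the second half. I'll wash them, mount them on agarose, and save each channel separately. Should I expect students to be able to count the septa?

Counting by fluorescence assumes that the things counted are stained. When the only probe must be incorporated to give a signal, a real structure that doesn't take it up drops out of the tally. BADA has that weakness in this organism: for reasons unknown, a pulse of this length marks the outer wall and leaves septa essentially dark even as they grow. Given only green images, students could take two sisters for one cell.

For that mistake to arise, the septa would have to be missing from all the images, and my preparation includes Nile Red. It diffuses through membranes and reveals all septa under just these conditions. So yes, I expect green outer walls in one channel and countable septa in the other. I'll prepare the slides as written and have the class count in red.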